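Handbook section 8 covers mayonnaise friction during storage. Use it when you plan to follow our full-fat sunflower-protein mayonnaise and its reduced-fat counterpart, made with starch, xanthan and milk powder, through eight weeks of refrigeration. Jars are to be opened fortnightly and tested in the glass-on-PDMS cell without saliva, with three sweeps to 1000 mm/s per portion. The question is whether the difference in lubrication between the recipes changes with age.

A quick average for each jar can understate the difference you are tracking. Friction can fall over successive sweeps, proportionally more in the reduced-fat recipe, so omitting sweep one can make the two look almost alike.

1. Measure four fresh portions per batch on each date, because resweeping a portion does not give an independent replicate.
2. Wash the holder and pins with water and ethanol between portions, then dry them, so that each starts from a comparable state.
3. Save every sweep with its number and loading order, since an average cannot be unpicked later.
4. Within each recipe, date and speed, average only sweeps with the same number. This keeps changes during storage apart from changes during testing.
5. Plot both recipes by sweep number and loading order. A drop confined to the first portion on new pins suggests conditioning, so try preconditioning them.
6. Merge sweeps only if they agree within replicate scatter for both recipes, counting each portion once. If the drift recurs with every portion, report three storage curves per recipe, one for each sweep.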